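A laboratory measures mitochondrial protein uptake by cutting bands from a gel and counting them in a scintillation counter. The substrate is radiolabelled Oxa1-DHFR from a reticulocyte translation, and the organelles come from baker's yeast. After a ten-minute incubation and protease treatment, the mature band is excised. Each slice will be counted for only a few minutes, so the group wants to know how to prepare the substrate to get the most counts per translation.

Write the imported counts as C = T × r × f × m. Here T is the starting precursor radioactivity, r is recovery during preparation, f is the fraction imported, and m is mature-protein methionines divided by precursor methionines.

T and m are fixed. Ammonium sulfate precipitation can only lower r, so precipitating and dissolving in urea pays only if f rises enough to compensate.

But f depends on delivery as well as unfolding. Oxa1's strong presequence binds lysate factors such as TOMM34, which limits aggregation and promotes import. The treatment probably removes them, and f can fall even though DHFR is unfolded. Both adjustable terms therefore favour untreated lysate. Keep it undiluted, add it last to mitochondria prewarmed at 30°C with 2 mM each of ATP and NADH, and mix instantly.

To verify this, prepare equal shares of one translation both ways and measure protease-protected mature counts, subtracting a control without membrane potential to obtain C. Efficiency is f = C/(m × input counts added), but choose by C, because it includes recovery.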